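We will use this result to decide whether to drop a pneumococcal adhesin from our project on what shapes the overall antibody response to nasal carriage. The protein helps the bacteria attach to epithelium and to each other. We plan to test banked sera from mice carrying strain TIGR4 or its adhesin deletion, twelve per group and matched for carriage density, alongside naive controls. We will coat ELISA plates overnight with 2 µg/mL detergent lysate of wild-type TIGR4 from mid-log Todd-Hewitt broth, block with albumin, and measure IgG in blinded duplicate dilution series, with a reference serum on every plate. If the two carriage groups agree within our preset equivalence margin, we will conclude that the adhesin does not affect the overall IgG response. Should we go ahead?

Matching carriage density removes my first concern, that the mutant might simply supply less antigen. Blinded dilution series and a reference serum handle saturation and plate drift. Twelve mice per group may give a wide confidence interval, but if that whole interval must fit within the margin, noise will tend to prevent an equivalence claim. Antibodies to the adhesin itself could favor the wild-type group, though one protein should contribute little to a whole lysate.

What troubles me more is which bacteria the mice actually saw. Over days in the nose, pneumococci attach, aggregate and adjust to cooler temperatures, scarce glucose and host defenses. They settle into biofilm-like communities whose proteins differ considerably from those of cells dividing rapidly in rich broth. An adhesin that binds bacteria to each other could help drive that transition. The two strains could then persist at equal numbers while presenting different antigens to the immune system.

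The plate, however, offers only what mid-log broth cells contain, weighted toward their abundant proteins. IgG against antigens shared by both growth states will bind well and could be similar in both groups. IgG against antigens made mainly in aggregates will find little to bind and be washed away. Yet that is just where I would expect this deletion to have its effect. The titers could agree closely while the responses differ, and neither naive sera nor the reference serum would reveal the omission. I cannot tell whether such a difference exists, but I am fairly sure this coating could miss it.

I would not go ahead with the broth lysate as the sole basis for dropping the adhesin. Test the same banked sera in parallel against lysate of biofilm-grown wild-type TIGR4, coated at the same protein concentration, and require equivalence on both preparations. Agreement on both would reasonably justify setting the protein aside as a driver of overall IgG levels, while a difference on either should keep it in the project.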